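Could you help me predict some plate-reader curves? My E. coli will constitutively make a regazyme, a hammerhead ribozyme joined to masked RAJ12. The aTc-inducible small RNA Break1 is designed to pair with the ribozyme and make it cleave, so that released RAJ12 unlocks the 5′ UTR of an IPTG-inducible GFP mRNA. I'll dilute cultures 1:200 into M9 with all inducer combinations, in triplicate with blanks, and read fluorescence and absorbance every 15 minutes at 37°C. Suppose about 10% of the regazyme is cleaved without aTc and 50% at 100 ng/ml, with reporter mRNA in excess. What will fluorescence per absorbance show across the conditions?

The reporter's 5′ UTR hides its ribosome-binding site until free RAJ12 pairs with it. IPTG supplies the mRNA, while aTc increases RAJ12 release. With mRNA in excess, translation should roughly track the amount of cleaved regazyme.

Could Break1 open the reporter directly? It would need substantial complementarity to the repressing hairpin, but it was designed against the ribozyme, and chance pairing is unlikely to open that structure. I would not expect an appreciable contribution.

After blank subtraction, fluorescence per absorbance should stay near cellular background with neither inducer. With aTc alone it should remain there, or rise slightly if the reporter promoter leaks. IPTG alone should give a low but distinct signal from the 10% basal cleavage and any leaky translation. Both inducers together should give the highest signal, up to roughly five times the IPTG-only value above background, and less if translational leak is substantial.

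The earliest ratios will be noisy because absorbance is tiny. The curves should then separate over a few hours and approach plateaus during exponential growth, which is the best window for comparing them.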